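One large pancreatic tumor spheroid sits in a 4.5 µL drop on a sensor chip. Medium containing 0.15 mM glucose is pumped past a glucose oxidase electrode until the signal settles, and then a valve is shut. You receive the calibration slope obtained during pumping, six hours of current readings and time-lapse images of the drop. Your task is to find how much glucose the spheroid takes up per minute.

1. Most people would begin by dividing current by the slope. What could go wrong?

The signal comes from hydrogen peroxide made by the oxidase. With the valve shut, peroxide can pile up, so the trace may stay nearly level even as most of the glucose vanishes. Uptake would look far too low.

2. Which controls decide whether that division is safe?

Run an enzyme-free electrode and spheroid-free drops under matching conditions. Chips differ, and division is acceptable when the former stays near background and the latter give the expected glucose once evaporation is considered.

3. How do you find uptake when the controls reveal considerable peroxide?

Give peroxide its own kinetics. Obtain its clearance constant, kP, by shutting the valve on a peroxide-only solution. Subtract background from the spheroid trace, multiply by current volume over initial volume V0, and fit a·exp(−kP·t) + c·exp(−kt). Calculate kS ≈ k − S/(F·V0), where S is the slope and F is Faraday's constant. With time in seconds and initial concentration C0, uptake per minute is 60·kS·C0·V0·exp(−kt). Evidence for this reconstruction is sparse, so measure glucose in the recovered drop as well.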